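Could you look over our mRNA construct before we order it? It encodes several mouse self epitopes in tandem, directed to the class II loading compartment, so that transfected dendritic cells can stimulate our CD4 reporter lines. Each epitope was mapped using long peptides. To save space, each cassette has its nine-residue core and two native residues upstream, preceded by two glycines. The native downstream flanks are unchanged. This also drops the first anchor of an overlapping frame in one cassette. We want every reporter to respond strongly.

Restore the native residues at P-4 and P-3, the fourth and third positions before each core, in place of those glycines. This costs no space. These residues can improve potency severalfold, and a spacer supplies length without their side chains, so it compensates only partly. Restore them in the overlapping cassette too, since losing the flank may hurt more than competition would. This default comes mainly from one epitope and allele, so compare both designs in repeated RNA titrations, and use the trimmed one only if half-maximal dose and peak response are preserved.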